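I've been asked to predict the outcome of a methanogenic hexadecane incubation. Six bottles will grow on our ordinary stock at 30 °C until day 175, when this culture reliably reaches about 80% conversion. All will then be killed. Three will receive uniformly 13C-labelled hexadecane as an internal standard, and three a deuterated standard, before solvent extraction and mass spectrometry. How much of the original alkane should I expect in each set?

A date drawn from past cultures, applied to two differently treated sets, makes me pause. If one set were slower, stopping both together would make it seem less capable. I know that methanogenic cultures fed fully labelled hexadecane can run many weeks late, for reasons nobody has established, and that isotope probing harvests then need matching by conversion.

But a lag requires living cells to meet the labelled substrate. Here it goes in after they are dead. Throughout growth, all six bottles have the same feed and conditions as the cultures that supplied the date, so there is no slower treatment.

I expect roughly a fifth of the original hexadecane to remain in both sets, with ordinary bottle-to-bottle scatter. I'll stop them together on day 175, add the standards and extract as planned.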